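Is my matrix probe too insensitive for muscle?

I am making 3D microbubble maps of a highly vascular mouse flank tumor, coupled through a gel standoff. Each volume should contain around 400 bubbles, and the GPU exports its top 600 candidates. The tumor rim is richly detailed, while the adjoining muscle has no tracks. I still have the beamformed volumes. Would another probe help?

Before changing probes, reprocess those volumes with every candidate exported and nothing else altered. Rim bubbles plus clutter and noise can exhaust 600 slots, probably squeezing out weaker muscle signals despite your estimate of 400. If continuous vessels appear in muscle above the background in the gel, the export limit hid them.

That reconstruction will contain false points, so don't measure it. Correct motion, filter out tissue and subtract the intensity standard deviation of a representative vessel-free region. Then localize without a binding limit, and confirm that the gel stays nearly empty.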